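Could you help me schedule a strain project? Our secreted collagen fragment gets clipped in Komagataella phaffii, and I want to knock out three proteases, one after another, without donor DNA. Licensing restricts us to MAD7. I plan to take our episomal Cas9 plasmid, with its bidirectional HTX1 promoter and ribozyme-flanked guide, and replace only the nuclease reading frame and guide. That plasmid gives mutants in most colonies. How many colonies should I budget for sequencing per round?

The budget depends on an editing rate that you cannot borrow from Cas9. If your swap keeps the usual SV40 nuclear localization signal (NLS), expect few mutants or none. Settle the construct first.

1. Order full-length MAD7 without its stop codon, followed in frame by the K. phaffii Set7 NLS and a stop. Leave SV40 out.
2. Copy a human-codon sequence already validated with Set7, and forbid vendor reoptimization. Synonymous versions can differ severalfold in editing. If you cannot get one, compare several or use the developer's E. coli-optimized gene.
3. Pilot against GUT1. Score 40–70 random colonies for poor growth on glycerol, and sequence several. Evidence for this design is narrow, so confirm it in your vector.
4. Try several guides per protease, and measure each edited fraction, p.

For a 95% chance of at least one mutant, screen n = ln(0.05)/ln(1 − p) colonies, rounded up. That means five if p is 0.5, but 149 if p is 0.02. Allow extra time, because some genes resist most MAD7 guides.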